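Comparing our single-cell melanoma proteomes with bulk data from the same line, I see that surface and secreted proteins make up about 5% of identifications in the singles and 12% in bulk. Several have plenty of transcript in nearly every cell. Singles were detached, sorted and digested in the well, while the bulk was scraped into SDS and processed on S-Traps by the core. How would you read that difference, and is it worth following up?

I would read it as mostly technical, and worth one control experiment before any biological claim. Abundant transcript says little here, because secreted proteins leave the cell and many receptors are scarce or hard to digest.

These are the likely contributors, in order:

1. The bulk goes deeper. Single-cell identifications favour abundant cytosolic proteins. Rank the bulk by iBAQ, keep as many top proteins as you detect in singles, and recalculate. If 12% falls towards 5%, depth explains most of the gap.
2. The harvests collect different material. Scraping includes matrix and adsorbed serum proteins, while detachment leaves matrix behind and, if enzymatic, clips surface proteins. Search with bovine sequences included, and look for selective loss of extracellular peptides from proteins whose cytoplasmic peptides remain. EDTA detachment is the fix for clipping, since Accutase is also proteolytic.
3. Extraction and digestion differ. SDS solubilises membranes better, and disulfide-rich extracellular domains resist trypsin if your singles are not reduced. Selective loss of multipass proteins points towards extraction. Try 0.2% DDM with ten minutes at 70 °C, then cool and add trypsin/Lys-C. If cysteine peptides are missing even with fixed carbamidomethylation turned off, try about 1 mM DTT in the digestion mix. Acidify to about pH 2 afterwards to keep the thiols reduced without alkylation, and search with unmodified cysteine. The benefit varies between labs, so compare wells with and without DTT to see whether your missing proteins return.

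Start with the existing data, treating surface and secreted proteins separately. If a gap survives abundance matching, harvest triplicate cultures by scraping, EDTA and your usual detachment, and process them all by S-Trap. From the usual suspension, also sort pools of 20 to 50 cells for in-well digestion. Run everything at matched peptide loads on your single-cell method. Differences among the S-Trap samples reveal the harvest effect, while the pools against their S-Trap counterpart reveal sorting and preparation losses.

If particular proteins matter to your melanoma question, check two or three by flow cytometry after EDTA and enzymatic detachment, or by immunofluorescence on attached cells. For secreted proteins, assay conditioned medium. A surface protein that stays undetectable in undisturbed cells, with a validated antibody and plentiful transcript, deserves follow-up. Otherwise, report the coverage bias and avoid treating non-detection as absence.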